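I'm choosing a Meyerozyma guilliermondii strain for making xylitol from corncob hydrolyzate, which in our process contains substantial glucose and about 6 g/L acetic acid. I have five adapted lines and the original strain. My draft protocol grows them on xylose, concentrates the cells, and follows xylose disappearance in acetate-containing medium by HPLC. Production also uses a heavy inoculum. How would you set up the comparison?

Give each strain a second starter, identical except that glucose replaces xylose. Your production cells must start using xylose after glucose while stressed by acid. Xylose starters bypass that transition and could hide the line that handles it best. Collect both starters before their sugar is gone, wash, and inoculate at equal density. Measure uptake per unit biomass from inoculation, lag included, along with xylitol yield. Rank against the original strain for each starter. Whether rankings reverse in your species is uncertain; if yours do, shortlist from the glucose starters.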